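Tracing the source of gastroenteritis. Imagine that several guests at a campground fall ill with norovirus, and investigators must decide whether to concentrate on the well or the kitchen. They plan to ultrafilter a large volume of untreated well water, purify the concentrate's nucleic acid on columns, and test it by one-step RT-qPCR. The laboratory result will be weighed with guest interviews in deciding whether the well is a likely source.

A false negative could steer the inquiry away from a contaminated well. Columns and BSA do not ensure the best sensitivity. T4 gene 32 protein (gp32) makes norovirus amplify several cycles earlier in one purified source-water concentrate at least, while BSA alone gains a cycle or less.

Plan on gp32 at 25 ng/µL, but verify it on this water, since other laboratories' outcomes vary. Spike well extract and clean water with equal target RNA. Run each in triplicate on one plate, in the usual mix with and without gp32, beside unspiked extract and no-template wells. Keep gp32, in standards too, only if it restores detection or lowers the extract's Ct beyond replicate scatter.

Next, examine the controls in the chosen mix. An RNA spike more than roughly two cycles late calls for dilution or repurification and retesting. A punctual spike with a late signal from control virus seeded before extraction points toward extraction loss.

Count a negative as evidence against the well only when both controls are satisfactory, and keep the well under investigation until then.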